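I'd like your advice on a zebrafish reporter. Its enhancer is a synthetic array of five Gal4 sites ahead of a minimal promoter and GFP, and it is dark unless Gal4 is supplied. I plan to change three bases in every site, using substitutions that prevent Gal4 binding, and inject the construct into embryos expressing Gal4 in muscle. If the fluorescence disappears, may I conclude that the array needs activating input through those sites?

Yes. Such a conclusion needs more care in a natural developmental enhancer, where substitutions can extinguish a reporter even though the enhancer works with the surrounding region removed. There you would add a regional deletion before assigning the site a role.

Your array consists of sites for one activator and is already dark without that protein. It has no independent activity for a mutation to mask, and preventing binding withdraws the input that you know it needs.

Sequence the mutant array to confirm that all five repeats, the promoter and GFP are present. Inject equal amounts of the intact and mutant constructs into sibling embryos carrying the muscle driver, with a marker of another color to confirm delivery. Include the intact construct in embryos without Gal4 as your baseline. Image all groups at the same age and settings, scoring several embryos because injected DNA is expressed mosaically.

If the intact array lights up muscle and the mutant falls to baseline, report that expression requires Gal4 input through those sites.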